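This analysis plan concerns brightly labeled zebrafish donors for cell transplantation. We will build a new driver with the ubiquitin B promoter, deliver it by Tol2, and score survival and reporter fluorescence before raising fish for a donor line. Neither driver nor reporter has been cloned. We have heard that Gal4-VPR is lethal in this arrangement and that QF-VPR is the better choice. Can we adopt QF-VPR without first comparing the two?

Yes. This is the very combination of species, promoter and delivery in which 15 pg of Gal4-VPR plasmid leaves essentially no embryos alive at day five. Most embryos tolerate QF-VPR, which activates a reporter about as well early on and does produce founders, though with difficulty. Using the fish as donors changes none of this, since the Gal4-VPR protein itself does the damage.

We will inject 15 to 25 pg of QF-VPR plasmid with 25 pg of transposase mRNA and a QUAS reporter. We will not chase brightness with very high doses, at which QF-VPR shows some toxicity too. For each clutch, we will report the fraction of injected embryos that are healthy and fluorescent on day five.

Brightness will then be assessed separately for each recovered line, at fixed imaging settings, because a stable ubiquitous line can prove too dim to use. If none is adequate, we will try a heat-shock promoter next.

The study will proceed with QF-VPR and include no Gal4 comparison arm.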